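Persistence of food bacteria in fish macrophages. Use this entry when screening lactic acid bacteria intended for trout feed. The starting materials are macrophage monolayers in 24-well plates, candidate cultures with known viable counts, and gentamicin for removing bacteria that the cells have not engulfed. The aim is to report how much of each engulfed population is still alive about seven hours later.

Most protocols leave dilute gentamicin on throughout. Macrophages can take it up, however, making sensitive candidates look short-lived even when that dose scarcely kills in medium.

1. Find the lowest dose that kills every candidate in culture medium within two hours, to limit exposure.
2. Infect for one hour at about one bacterium per cell, wash three times, and treat for two hours to kill unengulfed bacteria.
3. Rinse three times with 1 ml of drug-free medium at culture temperature to remove residue. Plate baseline lysates.
4. Add 500 µl of medium free of all antibiotics, including streptomycin. This step matters most, because it ends drug uptake.
5. Plate supernatants now, midway and at harvest, because regrowth inflates survival. Unless counts stay well below lysate counts, improve the kill and washes, change medium periodically or finish sooner.
6. Inspect the monolayer, since lost cells mimic clearance. Wash, lyse, plate, and divide final by baseline counts.

Evidence is thin for bacteria that remain in phagosomes. Measure the effect using parallel wells with and without maintenance drug.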